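A detector recognises only a small part of its target, and a variant with that part missing or hidden can pass for nothing at all.

When Listeria isolates are screened by PCR for the lineage CC9, one marker gene stands for the whole organism. Some true members lack that gene, probably because mobile DNA deletes it, and are discarded as unrelated.

On antibody blots, one oxidised form of the enzyme PTEN is poorly detected by a common monoclonal antibody, probably because the binding site is masked. The protein is still there, but its signal fades and oxidation is underestimated.

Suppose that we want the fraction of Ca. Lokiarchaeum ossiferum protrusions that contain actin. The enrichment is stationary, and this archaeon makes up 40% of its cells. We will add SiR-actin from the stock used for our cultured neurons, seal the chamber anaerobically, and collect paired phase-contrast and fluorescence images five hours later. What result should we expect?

The count rests on a single probe recognising a remote relative of its proven target, and whatever it fails to recognise will be scored as absent. SiR-actin occupies the place of the PCR or antibody, and archaeal actin that of the unusual isolate or oxidised enzyme. Expect protrusions that are visible by phase contrast but scarcely fluorescent, giving a falsely low fraction. Poor binding is the likely reason, although poor entry has not been excluded.

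Even close chemical relatives differ here in ways that their eukaryotic performance does not foretell. FastAct_X is as unhelpful as SiR-actin, but the original FastAct labels cell bodies and moving protrusions. Score the fraction after at least three hours in SPY650-FastAct at 1:1,000. Limited evidence indicates that it halves protrusion growth speed, so keep an unstained chamber for any measurement of rates.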